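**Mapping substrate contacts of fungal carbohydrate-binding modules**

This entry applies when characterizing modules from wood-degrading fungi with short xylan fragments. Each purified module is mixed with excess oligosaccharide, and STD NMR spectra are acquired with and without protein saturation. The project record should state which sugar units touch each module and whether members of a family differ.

1. Record the fragment alone under matching conditions, to establish its normal linewidths.
2. Overlay each module's unfiltered off-resonance spectrum before integrating anything, because binding can broaden a key unit until it gives no STD, despite the ligand excess.
3. Where severe, selective broadening appears only with protein, skip that module's percentage map, because normalizing would exaggerate whichever units stay sharp.
4. For that module, list broadened units as probably involved, alongside those with clear STD, since either observation alone gives an incomplete picture. Reserve "no contact detected" for sharp units without STD.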